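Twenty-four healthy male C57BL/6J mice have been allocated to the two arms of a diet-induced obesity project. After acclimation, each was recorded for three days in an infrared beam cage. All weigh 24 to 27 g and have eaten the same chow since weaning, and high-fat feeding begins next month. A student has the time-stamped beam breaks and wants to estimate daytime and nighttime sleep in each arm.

Beam breaks record movement, so they estimate sleep only where sustained stillness and sleep correspond. In healthy lean mice they correspond well, with roughly 90% agreement between the usual scoring and EEG.

**1. Is the usual scoring suitable for these recordings?**

Yes. Trouble arises when a comparison includes obese mice, whose extra sleep can vanish in beam scoring, or mice whose diet has just changed, whose sleep can shift without a matching change in activity. Although this is an obesity project, the high-fat feeding has not begun. Both arms are lean and still on their lifelong chow, so the student can use the standard 40-second rule without adding EEG.

**2. How should she calculate and compare the estimates?**

First, she checks the files for recording gaps and faulty beams, so that missing data are not counted as stillness. Second, she finds every interval of at least 40 seconds without a break and scores it as sleep, treating the remaining valid time as wake. Third, she divides any sleep interval that crosses lights-on or lights-off between the two phases. Fourth, she sums sleep minutes for each mouse in each phase and averages over the three days. For a percentage, she divides sleep minutes by valid recorded minutes and multiplies by 100. Finally, she calculates the mean for each arm and the difference between arms, with a confidence interval, separately for light and dark. Each mouse contributes one value per phase.

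**3. What may she report?**

She may report the values as baseline sleep estimated from inactivity, giving the cutoff in her methods. If the difference is near zero and its interval is narrow, the ordinary reading applies: the two arms start with similar amounts of sleep.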